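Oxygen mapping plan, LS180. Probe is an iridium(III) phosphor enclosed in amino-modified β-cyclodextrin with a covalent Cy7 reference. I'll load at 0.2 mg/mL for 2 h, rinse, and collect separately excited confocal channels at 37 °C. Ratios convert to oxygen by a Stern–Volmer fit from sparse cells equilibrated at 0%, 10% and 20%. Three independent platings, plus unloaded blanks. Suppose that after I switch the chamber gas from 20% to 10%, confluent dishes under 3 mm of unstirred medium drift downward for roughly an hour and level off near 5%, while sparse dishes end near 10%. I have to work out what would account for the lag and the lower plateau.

A cell at the bottom of your dish feels nothing at first when the gas changes, because the excess oxygen must escape through 3 mm of still medium. With a diffusion coefficient of roughly 3 × 10⁻⁵ cm²/s, the main time constant is about 20 minutes, so its surroundings settle over about an hour. Meanwhile, it and its neighbours keep respiring. Holding them five percentage points below the gas, roughly 50 µM, takes about 5 pmol/cm²/s. That is 200,000 cells/cm² each using 25 amol/s, which is quite ordinary. At 5%, their mitochondria still have ample oxygen, so consumption stays steady.

I did wonder whether oxygen also quenches Cy7. Its excited state lasts around a nanosecond or less, against microseconds for iridium, leaving roughly a thousandfold less opportunity for collisions. Any small effect is already in your calibration. Cy7 bleaching could also mimic falling oxygen, but it should affect similarly imaged sparse dishes and continue with exposure. Their correct endpoint and the confluent plateau argue against it.

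The lag is therefore diffusion through unstirred medium, and the lower plateau is the real balance between supply and respiration. Confluent cells experience about 5%, while sparse cells consume too little to fall much below 10%, though they should show a similar lag. To confirm it, halve the medium depth: settling should be roughly four times faster, with the confluent plateau near 7.5%.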